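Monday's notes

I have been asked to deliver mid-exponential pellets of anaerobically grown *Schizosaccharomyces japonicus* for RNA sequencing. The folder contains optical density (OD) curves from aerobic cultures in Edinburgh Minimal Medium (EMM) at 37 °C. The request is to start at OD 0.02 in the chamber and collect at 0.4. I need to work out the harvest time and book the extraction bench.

My timetable depends on whether EMM sustains growth in our chamber. Borrowing the aerobic rate is tempting, since this yeast can roughly match it at 37 °C without oxygen or added sterols. But laboratories disagree about EMM, and nobody knows why. Matching the temperature guarantees nothing.

I'll rehearse before booking. From an aerobic overnight at 30 °C, I'll grow an anaerobic preculture in purged EMM through exponential phase, then start fresh flasks at 37 °C. Otherwise I could be timing divisions supported by lipids made in air.

I also need yeast extract with supplements (YES) handled identically, aerobic flasks of both media, and anaerobic *S. pombe*, which should stall if oxygen is excluded.

If my strain fails only in anaerobic EMM, I'll ask whether YES is acceptable. Buffered, supplemented yeast nitrogen base is the tested defined alternative. Any aerobic RNA controls must switch too.

In whichever medium works, I'll measure the lag and exponential slope μ of ln(OD) against time. Harvest comes at lag + ln(0.4/0.02)/μ, provided the pilot shows that 0.4 is still mid-exponential.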